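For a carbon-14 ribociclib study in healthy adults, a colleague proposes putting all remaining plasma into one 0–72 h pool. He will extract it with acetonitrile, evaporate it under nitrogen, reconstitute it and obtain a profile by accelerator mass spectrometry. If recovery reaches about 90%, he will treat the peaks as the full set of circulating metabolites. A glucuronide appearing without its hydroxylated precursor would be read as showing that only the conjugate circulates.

The plan uses up the samples needed to check its conclusion. An unstable hydroxylated ribociclib metabolite can be missing after this procedure even though LC-MS detects it in fresh plasma. It is presumably lost during the workup. Its glucuronide remains prominent, as does the N-hydroxylated metabolite, so the profile looks convincing. Reaching 90% offers no protection, since that number follows the label and a tenth can contain a whole metabolite.

He should hold back untouched frozen aliquots and add a side-by-side test. Plasma spiked with microsomal incubate goes through either one cold precipitation without evaporation or his complete procedure. He then compares the hydroxylated and N-desmethyl metabolites, each relative to parent, across replicates on one LC-MS. Less hydroxylated metabolite in the complete arm shows loss, while a balancing N-desmethyl increase points to conversion.

The first way to seek the precursor is LC-MS of the aliquots immediately after thawing, with the simple precipitation if it preserves the compound. Detection there alone establishes circulation, without an amount. Return the plan for these additions before any plasma is pooled.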